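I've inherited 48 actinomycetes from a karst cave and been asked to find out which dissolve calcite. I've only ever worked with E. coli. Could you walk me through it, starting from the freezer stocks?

I'd revive them, look for clear halos on chalk agar with and without sugar, then confirm in liquid. Allow about eight weeks. Your E. coli technique carries over, but growth takes days to weeks and the spores spread easily, so open one strain at a time, ideally in a safety cabinet.

1. Scrape a little from each stock without thawing it and streak onto ISP2 agar, or the previous owner's medium. Incubate at 25 to 28°C in loosely closed bags for 7 to 14 days. Retry failures on R2A at 20°C for a month.

2. Check purity and restreak. Expect tough colonies that often turn powdery, although some genera stay smooth.

3. Make your own stocks by scraping spores, or mycelium from nonsporulating strains, into 20% glycerol. Store at -80°C.

4. Prepare sugar-free minimal agar with 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 2 g precipitated calcium carbonate and 10 g agar per litre. This is your main plate, because glucose can suppress clearing by cave Streptomyces on minimal medium and hide most dissolvers. Make a second version with 5 g glucose, since a few strains may need sugar to make acid. Autoclave, cool to 50°C and swirl while pouring thin plates, because chalk settles quickly.

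5. Spot 5 µl of dense suspension on both media, four strains per plate, in triplicate. Include uninoculated plates, and check that a drop of dilute citric acid clears a spare one.

6. Measure colony and halo diameters weekly for four weeks at 28°C. Look from underneath too, as clearing may be confined below the colony. Count clearing on either medium as positive, noting which. Record poor growth separately from a negative result.

7. Grow the positives and a few negatives in the same two media without agar, in triplicate, shaking at 180 rpm for two weeks. Measure pH and dissolved calcium in filtered supernatant with a colorimetric kit, against uninoculated flasks. Growth as pellets is normal, so skip OD readings.

Strains that both clear chalk and raise dissolved calcium are your confirmed dissolvers, though that doesn't establish that they do it in the cave. Report negatives as showing no detectable dissolution on these media.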